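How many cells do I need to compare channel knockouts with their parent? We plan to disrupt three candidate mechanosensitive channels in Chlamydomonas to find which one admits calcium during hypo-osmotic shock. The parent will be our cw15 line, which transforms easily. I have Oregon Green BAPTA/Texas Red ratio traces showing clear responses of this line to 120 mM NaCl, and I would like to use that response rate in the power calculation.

Change the parent before calculating anything. Wall-deficient lines such as cw15 can be more responsive than walled cells to salt, yet show no cytosolic spikes under hypo-osmotic shock. Your traces show that the dye works, but their response rate does not transfer. If the parent is silent, no sample size will reveal a loss of response in a knockout.

Pilot a walled wild type instead. Switch it rapidly from buffer to deionized water plus 50 µM CaCl₂, recording at 3-5 frames per second. Call a spike when the green/red ratio stays above 1.03 times baseline for two or more consecutive frames, and check unshocked cells for false calls. Mild dilution or a 10% cutoff could make this strain look silent too. Expect somewhat over half to respond, and put your measured fraction into the power calculation.

The link to the wall rests on small samples without genetic rescue, so include cw15 in the pilot. If none of n cells responds, the 95% upper bound on its response rate is roughly 3/n.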